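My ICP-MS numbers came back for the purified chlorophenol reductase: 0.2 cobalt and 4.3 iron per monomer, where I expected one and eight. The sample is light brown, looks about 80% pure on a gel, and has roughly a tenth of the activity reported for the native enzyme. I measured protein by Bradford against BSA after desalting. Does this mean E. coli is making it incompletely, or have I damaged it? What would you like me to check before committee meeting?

Incomplete loading in E. coli is likeliest, especially for cobalamin. Per cobalt, you have about half the native activity, so the loaded enzyme works reasonably well. Correcting for purity gives roughly 0.25 cobalt and 5.4 iron, and Bradford error could explain much of the remaining iron gap, but hardly the cobalt.

Before committee, check the protein concentration, ideally by amino acid analysis, and take an anoxic UV-visible spectrum for the cluster shoulder near 420 nm. Compare total activity in lysate, eluate and desalted sample, since a large unexplained loss would suggest damage. If time allows, reconstitute aliquots anaerobically with hydroxocobalamin, iron plus sulfide, and both, to see which limits activity.

As the fix, propose coexpressing btuCEDFB for B12 uptake in a ΔiscR strain, with anaerobic induction. If you only have stock strains, try trc expression in DH5α with btuCEDFB on high-copy pRSFDuet, which can improve loading even without T7 polymerase. Loading varies widely between enzymes, so remeasure cobalt.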